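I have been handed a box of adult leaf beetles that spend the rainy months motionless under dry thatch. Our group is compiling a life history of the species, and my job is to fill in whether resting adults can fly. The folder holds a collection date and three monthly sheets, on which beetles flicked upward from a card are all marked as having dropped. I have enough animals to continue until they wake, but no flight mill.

A beetle gets marked as flying only when it both can fly and has a reason to. Dormant ones may ignore being flicked, so these sheets could look the same with perfectly good wings and muscles. What would make mine want to leave? Their choice of thatch suggests that they avoid wetness, so I need a wet place they cannot walk away from.

I will stand an earthen tile in a tray, clear of the sides, and add water halfway up it, leaving the top wet but exposed. About 20 randomly picked beetles will go on top. I will count fliers out of the total, listing any that enter the water separately, and repeat monthly until after they wake. A pilot will give me a fixed waiting time well past the slowest takeoff.

Support for this is qualitative and comes from one darkling beetle, so I should try flicking and the tile on separate dormant groups. Flight in either settles that some can fly. If nothing flies, I will check the setup with active adults when I can and try another escape stimulus. I cannot write "muscles degenerate" without dissecting.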